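An intervention meant to eliminate something often leaves enough behind to do the job. Software told to cancel the natural variation in a speaker's vowels can pass much of it to the headphones, probably through imperfect tracking and filtering. Continued vocal corrections then seem not to require hearing.

Likewise, an enzyme missing one of three attachments for its iron-sulfur cluster can remain substantially active after the cluster is rebuilt, probably because abundant ingredients refill the damaged site. The attachment appears irrelevant, although it is real. Both errors come from analysing a reduction as though it were a removal.

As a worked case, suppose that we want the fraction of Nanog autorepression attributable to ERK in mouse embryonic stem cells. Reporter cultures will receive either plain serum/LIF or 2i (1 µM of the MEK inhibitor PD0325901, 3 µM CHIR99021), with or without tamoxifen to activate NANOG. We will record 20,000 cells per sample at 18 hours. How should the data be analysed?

Subtracting one medium's repression from the other's assumes a true zero. If 2i resembles the imperfect filter or the damaged site, repression driven by remaining ERK will be scored as independent, and ERK's share underestimated.

Indeed, CHIR can cause phosphorylated ERK to reappear about 8 hours after feeding. The better reference is PD alone in serum/LIF, which can suppress it for a day and abolish repression that persists in 2i.

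Add that condition, with two passages of adaptation. Reports conflict, so verify suppression by blotting each medium through 18 hours. Then calculate 1 − (induced/uninduced) within each medium, using background-subtracted medians from at least three biological replicates. Count as ERK-independent only what survives continuous suppression.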